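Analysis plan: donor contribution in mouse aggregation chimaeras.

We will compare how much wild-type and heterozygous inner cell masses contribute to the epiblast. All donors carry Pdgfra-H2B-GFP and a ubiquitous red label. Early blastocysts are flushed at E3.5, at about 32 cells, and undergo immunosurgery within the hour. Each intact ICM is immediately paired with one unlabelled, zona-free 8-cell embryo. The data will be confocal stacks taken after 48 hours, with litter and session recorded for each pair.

Pairs will be assembled without regard to which side of the ICM touches the host. Orientation matters for a late ICM, at about E4.5, whose primitive endoderm has sorted into a polarised layer. That layer must face the blastomeres, because otherwise it stays on the surface in place of trophectoderm. Our ICMs are isolated and used at early E3.5, before any such layer exists. They have no endoderm face to position, so orientation will be neither a covariate nor a reason for exclusion.

The work will proceed as follows.

1. We will code the donors so that the operator and scorer do not know their genotypes, and include both groups in every session.
2. We will bring each ICM and host together in M2 containing 300 µg/ml phytohaemagglutinin and nudge them until they adhere.
3. We will rinse the pairs in M2 and culture them individually in KSOM under oil for 48 hours.
4. We will fix the embryos, stain for CDX2 and NANOG with a nuclear counterstain, and image their full depth. A normal blastocyst will be defined as having a cavity and continuous trophectoderm around the inner cells.
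5. We will report, by genotype, how many pairs were assembled, how many stayed joined and how many formed normal blastocysts.
6. In each normal blastocyst, we will divide the number of red, NANOG-positive cells by the total number of NANOG-positive cells. This donor share of the epiblast is the primary outcome, and values of zero will be retained.
7. We will compare genotypes using a binomial mixed model, with genotype fixed and with random effects for session, donor litter and embryo, since cells within an embryo are not independent.

We will report the effect with its 95% confidence interval. Conclusions will concern blastocyst contribution only, because none of these embryos will be transferred.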